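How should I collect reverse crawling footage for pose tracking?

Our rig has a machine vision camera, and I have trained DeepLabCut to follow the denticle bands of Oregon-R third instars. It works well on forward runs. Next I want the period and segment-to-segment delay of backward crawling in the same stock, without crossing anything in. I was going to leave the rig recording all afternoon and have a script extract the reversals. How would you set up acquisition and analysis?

Best answer: Tie one filament of dental floss around each larva's thorax and keep it there while you record. The constriction brings on bouts of 3–10 backward waves. An afternoon of undisturbed crawling will mostly supply reversals of one or two waves, too short for a good frequency estimate however accurate the tracking. A poke is over in a moment, and glue may not hold on damp cuticle.

The best knot and tension are not established, nor is the share of larvae that respond, so practice on spare animals.

1. Separate a filament from multistrand floss and make a loose overhand loop.
2. Rinse and blot the larva. Under a dissecting scope, pass the loop over the head to the thorax, ahead of the first abdominal denticle band.
3. Tighten until it dents the body without cutting, and trim the ends. Snug it slightly if it slips or no reversals appear. If peristalsis stops, tie a fresh larva more loosely.
4. Put the animal in a dish thinly coated with 0.8% agarose, inverted so that an overhead camera sees the bands.
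5. Wait 30 seconds, then record 1–2 minutes at 30 frames per second.
6. Keep straight bouts of three or more waves. Inspect them yourself, since backward waves are often lopsided.
7. Convert the distances between adjacent tracked bands into lengths for A1–A7. Find A7's dominant frequency f. The period is 1/f.
8. Compute each segment's multitaper coherence with A7 at f and confirm that it is significant. Divide the unwrapped phase in degrees by 360f to get delay.
9. Regress delay on segment number. The slope's magnitude is the intersegmental delay.

Expect periods near two seconds and lags around a tenth of a cycle per segment. Abdominal phases are not detectably different from the isolated nervous system's, though the evidence is limited and speed may differ from spontaneous crawling. Call it constriction-induced backward crawling, and do not use it for thoracic movement or natural reversal rates.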